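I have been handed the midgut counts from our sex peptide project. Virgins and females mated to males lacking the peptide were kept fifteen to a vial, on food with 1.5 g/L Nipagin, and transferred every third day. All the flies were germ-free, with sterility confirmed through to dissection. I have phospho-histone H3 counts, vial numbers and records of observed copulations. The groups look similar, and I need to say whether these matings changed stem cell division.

I should analyse the counts as they stand and leave the food recipe alone. Similar values in virgin and mated females would make me hesitate with conventionally reared flies. Their virgin vials can grow a microbial film, probably for lack of larvae working the food, and the resulting gut stress can lift control divisions enough to conceal a mating response. That is when I would inspect surfaces and, on finding film, try 3 g/L Nipagin in both groups.

These flies were still germ-free at dissection, so there were no microbes to form a film. Extra preservative would have nothing to suppress.

I will calculate the mean mitotic count for each vial, plot those means by group, and estimate the mated/virgin ratio with a 95% confidence interval, treating vials as replicates. Copulation is already documented, but I still need to state how long afterwards the guts were fixed. If the interval excludes a biologically meaningful change, I will report no appreciable effect at that time in germ-free females. If it is too wide, I will call the result inconclusive.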